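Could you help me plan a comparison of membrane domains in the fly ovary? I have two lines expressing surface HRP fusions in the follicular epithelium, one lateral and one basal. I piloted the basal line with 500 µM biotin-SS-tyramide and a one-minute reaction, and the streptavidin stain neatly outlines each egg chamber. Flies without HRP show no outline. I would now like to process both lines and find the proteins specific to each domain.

Your pilot bait sits against the basement membrane, so it would look correct even if labelling spread widely. Under your conditions, that matrix can take most of the biotin from baits micrometres away, despite blank controls. Both lines could therefore yield mainly matrix.

Start with the lateral line. Co-stain bait and biotin, and compare their peaks through the whole tissue depth. Step the substrate from 500 towards 10 µM, or shorten the reaction towards 15 seconds, until detectable biotin follows the bait. Titrate each domain before collecting, and again whenever your dissection method changes.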